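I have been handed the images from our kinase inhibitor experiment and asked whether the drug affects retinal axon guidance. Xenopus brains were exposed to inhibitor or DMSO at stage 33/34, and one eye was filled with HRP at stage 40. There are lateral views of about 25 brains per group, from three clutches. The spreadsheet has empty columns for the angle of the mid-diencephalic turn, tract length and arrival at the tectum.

All three columns describe the axons that made it. If many stopped at the turn while the rest carried on correctly, I would enter a normal angle, a normal length and a yes. That partial stall would show as a tract that thins after the bend, so my primary score has to reflect how much of the tract gets through.

The timing suits this. The drug went on before axons reached the turn, and by stage 40 controls should no longer taper just because axons are still arriving.

1. I'll use pilot controls to fix landmarks for the turn, what counts as a tract edge, and where the search beyond the turn ends. Then I'll have the files blinded.
2. I'll measure W1, the width at the turn, perpendicular to the tract, and W2, the greatest width beyond it.
3. I'll calculate W2/W1 for every well-filled brain, even when the tectum is innervated. If axons reach the turn but none pass, W2 is zero. Tracts that never reach it get a separate count.
4. I'll compare ratios with DMSO siblings, which should be near 1. Angle, straying and loose bundling get their own columns.

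If the ratio drops, I need to inspect both widths, since spreading at the turn also lowers it. Spreading farther on could hide a stall. I also want to see endings gathered at the turn. Scattered endings would suggest slow growth and call for a later time point.

The bath reaches both axons and brain, so I would follow a hit by electroporating a dominant-negative construct into the brain, sparing the eye. Similar narrowing would implicate the surrounding tissue, where I would also assay sema3a and slit1.

I mustn't report the ratio as a fraction of axons stalled, because width only approximates number. It can also miss a whole tract turning the wrong way, so the angle column stays.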